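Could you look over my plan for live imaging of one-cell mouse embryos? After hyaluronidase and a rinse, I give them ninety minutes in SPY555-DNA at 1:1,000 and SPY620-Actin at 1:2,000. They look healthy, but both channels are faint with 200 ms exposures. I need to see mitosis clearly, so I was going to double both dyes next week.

Keep those dilutions, because more dye can perturb division. Try taking off the zona pellucida first. Small dyes ought to pass through it, yet one laboratory describes much brighter zygotes after removal, without putting a number on it.

1. Place a few embryos in acid Tyrode's, watching constantly.
2. As soon as the zonae vanish, wash gently through several drops of KSOM.
3. Stain as before, alongside some intact siblings.
4. Check the improvement at matching, unsaturated settings.
5. Reset exposure on the stripped group, allowing for bright metaphase chromosomes. Your 200 ms may now be excessive.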